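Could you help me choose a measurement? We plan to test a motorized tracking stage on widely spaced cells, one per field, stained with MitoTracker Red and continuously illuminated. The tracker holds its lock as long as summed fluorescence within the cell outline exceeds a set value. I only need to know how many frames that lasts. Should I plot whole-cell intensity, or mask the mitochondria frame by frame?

Light from neighbouring cells would be most people's concern, but you have just one per field.

More interesting is that you would pool signal from a label able to wander. That misleads when light from its new location is taken as evidence about its old one. Illuminated mitochondria can shed this dye into the endoplasmic reticulum, so whole-cell curves exaggerate how long mitochondrial staining survives.

It may well happen in your cells. However, your tracker sums everything within the outline, and a photon from the reticulum serves it equally well. A mitochondrial mask would discard light that it actually uses.

Plot whole-cell intensity. Use the tracker's own outline, exposure and background handling, and report for each cell the first frame at which the sum falls below your set value.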